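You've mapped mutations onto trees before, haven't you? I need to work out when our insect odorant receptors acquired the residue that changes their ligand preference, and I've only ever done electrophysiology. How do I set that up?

I haven't done it hands-on, but the standard approach is ancestral sequence reconstruction, which infers the residue at each branching point of a tree. Sample densely, because with few sequences, independent gains of a residue can look like one older change.

1. Collect all usable sequences from your receptor's subfamily, including transcriptomes, covering species with each residue and each lineage's early-branching members. Use neighboring odorant receptor clades as the outgroup, since Orco is too distant.
2. Align them with MAFFT L-INS-i and inspect your site in Jalview. These receptors diverge quickly, so check the surrounding helix against an AlphaFold model and discard broken gene predictions.
3. Build a tree in IQ-TREE with -m MFP -B 1000, which chooses a model and estimates branch support. Compare it with the species tree to identify duplications.
4. Rerun on that tree with -te and -asr, naming an outgroup with -o. The .state file gives residue probabilities at each node, listed by alignment column, so convert your residue number first.
5. Find the branch where the residue changes. Suspect multiple origins if early-branching members lack it while separate nested clades carry it. Probabilities above about 0.9 at both ends and ultrafast bootstrap support of at least 95 are reassuring, provided the placement stabilizes across increasingly large subsets of your sequences. Otherwise, add species that split off nearby.
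6. Bracket its age with species divergence dates from TimeTree.

To test whether preference changed at the same time, synthesize the ancestors at both ends of that branch, swap the residue in each, and record dose-response curves with a modern Orco in your usual system. A swap can work even if the residue arose later, so it won't confirm the date.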